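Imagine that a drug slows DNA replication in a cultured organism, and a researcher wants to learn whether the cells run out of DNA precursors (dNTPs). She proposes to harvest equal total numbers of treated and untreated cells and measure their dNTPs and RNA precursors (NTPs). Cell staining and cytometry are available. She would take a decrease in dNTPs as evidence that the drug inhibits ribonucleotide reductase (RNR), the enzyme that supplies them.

**Question 1. Why might a decrease fail to support her conclusion?**

Equal totals need not contain equal numbers of intact cells. When *Sulfolobus solfataricus* receives hydroxyurea, survival and raw amounts of both nucleotide classes decline, but dATP, dGTP and dTTP reach roughly two to three times their usual level relative to NTPs.

Ratios carry their own risk. In human cancer lines, the drug SN38 can double or triple major NTPs per cell, enough to halve the ratio for an unchanged dNTP. Either effect, if present in her organism, could suggest a shortage that isn't there.

**Question 2. What should she do at the bench?**

She should compare untreated cultures with ones given the smallest dose that slows replication. At harvest, she should apply a dye that penetrates only damaged cells and count the unstained ones. She should measure DNA content too, because pools vary through the cell cycle.

She should then extract a known number of cells and quantify four dNTPs and four NTPs in every sample. For *Sulfolobus*, a workable procedure is 5 mM hydroxyurea for 4 hours, followed by filtering 2.7 × 10¹⁰ cells and resuspending them in 0.7 mL of ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. She must establish her own response pattern, since outcomes differ from lab to lab and no fixed set of dNTPs always rises.

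**Question 3. How should she reach a verdict?**

The crucial calculation is summed NTPs divided by intact cells. If treatment leaves it unchanged, she can compare each dNTP over summed NTPs between groups. If it goes up or down, she should compare dNTPs per intact cell. Ordinary per-cell amounts need no correction for death when both groups are equally intact and similarly sized.

Depletion is still the right expectation where hydroxyurea inhibits a class I RNR that the cells depend on. For her drug, stable or larger pools per intact cell, or one modest decline, should send her beyond general starvation. A pronounced fall in any dNTP should send her to a direct RNR test.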